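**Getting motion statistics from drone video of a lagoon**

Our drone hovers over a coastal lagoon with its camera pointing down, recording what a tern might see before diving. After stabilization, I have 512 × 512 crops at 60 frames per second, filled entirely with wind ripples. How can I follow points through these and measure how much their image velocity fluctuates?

**Best answer**

Run a Kanade-Lucas-Tomasi tracker with a very wide window, around 129 × 129 pixels, and a single pyramid level. Loosen the forward-backward cutoff to about 8 pixels, or you may lose most trajectories.

From the air, too, wavelets look alike and change shape. The standard 31-pixel window can confuse them, and extra levels bring distant mismatches within reach, inflating your variance. A wide window matches many wavelets together, although it smooths finer motion.

This recipe is only lightly tested, so inspect a short clip for isolated velocity spikes first.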